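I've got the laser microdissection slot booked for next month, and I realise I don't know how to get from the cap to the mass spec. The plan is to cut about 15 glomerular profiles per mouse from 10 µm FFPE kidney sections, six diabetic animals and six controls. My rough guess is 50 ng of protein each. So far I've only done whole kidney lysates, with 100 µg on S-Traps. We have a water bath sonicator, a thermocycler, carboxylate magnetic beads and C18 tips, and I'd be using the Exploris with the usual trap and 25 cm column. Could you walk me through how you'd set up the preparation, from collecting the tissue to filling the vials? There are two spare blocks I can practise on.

I'd digest in the collection tube and desalt on your trap. At 50 ng, S-Traps, beads, C18 tips and drying all risk substantial losses.

- Mount sections on membrane slides, dewax thoroughly in xylene, rehydrate, stain lightly with haematoxylin and dry.
- Cut a similar total area per mouse, since diabetic glomeruli are often larger. Collect into low-binding PCR caps holding 20 µL of 50 mM TEAB with 0.02% dodecyl maltoside (DDM), which limits adsorption. Inspect the caps before and after spinning down.
- Heat at 95 °C for 60 minutes with the heated lid on to reverse crosslinks. Cool, sonicate for 10 minutes and spin. You can skip reduction and alkylation if you remove fixed carbamidomethylation from the search.
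- Add 20 ng trypsin/Lys-C in 2 µL and digest overnight at 37 °C.
- Acidify to about 1% TFA, spin hard and transfer to low-binding vials, leaving membrane fragments behind. Inject as much as your loop allows.

Use the spare blocks to try 15 and 30 profiles in triplicate, with membrane-only blanks. If signal is poor beside 50 ng of standard digest, check capture first, then extend heating to 90 minutes. Reserve C18 tips for persistent debris or rising trap pressure.

Prepare all twelve mice together, randomise injections and cut a backup cap for each.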